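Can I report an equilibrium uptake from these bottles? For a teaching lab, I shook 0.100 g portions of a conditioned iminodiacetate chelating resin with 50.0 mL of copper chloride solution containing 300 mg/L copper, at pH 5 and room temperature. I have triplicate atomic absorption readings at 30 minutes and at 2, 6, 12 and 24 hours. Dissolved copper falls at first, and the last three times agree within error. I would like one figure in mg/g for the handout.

**Best answer:** The usual approach is to convert the final concentration into uptake, and its flaw is that the last reading need not be a settled one. That matters especially when a sorbent changes in the liquid. ZIF-8, for instance, can collect copper quickly and then return some, probably because it binds weakly and its framework collapses. Its plateau may be a fifth to a quarter below its half-hour uptake. Laboratories differ on this, so check with a full time course if you ever use that material.

Your sorbent, however, is a chelating resin. It binds copper strongly and is stable at pH 5, so that cause of release is absent. Your readings also hold steady from 6 to 24 hours.

Go ahead with the ordinary calculation. Average the concentrations at the last three times to get Cₑ, then use qₑ = (C₀ − Cₑ)V/m. With your amounts, that is (300 − Cₑ) × 0.0500/0.100 in mg/g. Put it in the handout with the replicate scatter, dose, starting concentration, pH, temperature and contact time.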